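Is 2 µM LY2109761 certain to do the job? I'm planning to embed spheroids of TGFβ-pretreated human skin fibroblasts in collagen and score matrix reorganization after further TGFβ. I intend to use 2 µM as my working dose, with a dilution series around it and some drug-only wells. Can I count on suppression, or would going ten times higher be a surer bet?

Expect suppression at 2 µM in that system, and compare with vehicle to see how complete it is. Going tenfold higher backfires. At 20 µM, this drug drives remodeling through MEK–ERK even without added TGFβ. SMAD stays off and the cells stay alive at both doses, so neither check would warn you.

Judge each dilution by the collagen itself, and include the highest dose among your drug-only wells. Inspect those before blaming leftover remodeling on persistent activation. If nothing suppresses, confirm SMAD blockade and widen the series. Otherwise, stay with 2 µM.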